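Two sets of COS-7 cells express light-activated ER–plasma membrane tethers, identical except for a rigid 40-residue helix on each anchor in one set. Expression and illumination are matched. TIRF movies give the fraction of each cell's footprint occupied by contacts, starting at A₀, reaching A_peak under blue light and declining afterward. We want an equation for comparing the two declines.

Measured area sums a component P that persists throughout recording and a component that dissolves. Assuming first-order loss, dA/dt = −k_off(A − P), so A(t) = P + (A_peak − P)exp(−k_off·t). Hence the half-time is ln2/k_off and the residual fraction is (P − A₀)/(A_peak − A₀).

Both describe patches containing many tethers, so a shared dimerizer fixes neither. Fit P and k_off separately for each construct. Expect the helices to increase half-time and residual, while making contacts form faster and grow larger. This direction is empirical, with its mechanism unproven, and pairwise effective concentration wrongly predicts the reverse.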